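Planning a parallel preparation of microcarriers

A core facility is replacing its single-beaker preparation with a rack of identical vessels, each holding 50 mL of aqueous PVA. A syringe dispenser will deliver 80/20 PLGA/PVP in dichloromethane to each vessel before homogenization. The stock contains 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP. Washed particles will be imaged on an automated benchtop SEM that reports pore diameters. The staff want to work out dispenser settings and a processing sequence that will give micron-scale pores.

Set the dispensed oil volume to 0.02 times the bath volume, which here is 1.0 mL. The reasoning follows from how the pores arise.

Each opening in an image marks space left by PVP, so its size depends on the PVP domains present when the droplet hardened. Hardening requires dichloromethane to leave. Write r = oil volume / bath volume, and let s be the solvent's solubility in water, about 0.01–0.015 by volume. When r is below s, the bath can absorb essentially all the solvent. When r is well above s, hardening must wait for evaporation.

If retaining PVP were the only requirement, the dose would be at most s × 50 mL, or 0.5–0.75 mL. Yet very quick hardening may freeze the domains while they are tiny, whereas a long delay may let PVP escape. Pore size would then peak with r somewhat above s. This mechanism is untested, and the peak's position is empirical: expect submicron pores at r = 0.01, micron-scale pores at 0.02–0.025, and little porosity from 0.03.

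The working sequence follows.

1. Prepare the stock at 200 g/L total polymer.
2. Dispense 0.75, 1.0, 1.25 and 1.5 mL into separate 50 mL baths of 0.5% w/v PVA. Bracketing is necessary because support for the window is thin and new vessels alter mixing and evaporation.
3. Homogenize each for one minute at 10,000–13,000 rpm.
4. Evaporate overnight at room temperature, freeze-dry, wash out the PVP and sieve between 40 and 100 µm.
5. Verify PVP removal by FTIR, measure several particles per vessel, and plot pore diameter against r. Choose the peak, since a single low reading could lie on either side.
6. For wider pores, fix that ratio and increase the PVP share.
7. If necessary, etch for 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold in water. Etching cannot be relied on to correct the dose.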